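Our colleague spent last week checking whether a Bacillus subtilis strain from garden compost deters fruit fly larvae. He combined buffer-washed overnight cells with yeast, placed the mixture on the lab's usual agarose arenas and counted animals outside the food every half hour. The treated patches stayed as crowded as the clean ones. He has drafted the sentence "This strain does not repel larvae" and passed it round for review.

That sentence would attribute to the strain something that may belong to the arena. The same procedure would also clear Erwinia carotovora Ecc15, which larvae tolerate on agarose but start leaving within minutes at high doses on LB agar. Stationary-phase cells seem to need nourishment from the underlying plate before they produce aversive cues, even when surrounded by yeast. More replicates on agarose would not reveal this.

He should divide one batch of paste between LB agar and agarose, in 100 µL patches, and wait 30 minutes at room temperature. He should then put at least 40 rinsed second instars on each plate and track the proportion off the food, in darkness, for at least 2.5 hours. Live Ecc15 on LB will show whether the assay works. Clean yeast, heat-killed cells and harmless E. coli, all on LB with bacterial densities matched, should retain the larvae.

Nutrients do not make every species repellent, so his conclusion may survive. He should also try a longer run, then rewrite the sentence to name the surfaces and durations covered.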